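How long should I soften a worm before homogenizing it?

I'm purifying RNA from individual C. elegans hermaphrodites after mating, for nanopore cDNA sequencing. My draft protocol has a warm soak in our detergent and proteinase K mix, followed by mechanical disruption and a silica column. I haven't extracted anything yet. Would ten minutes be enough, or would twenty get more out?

Don't soak it at all. That incubation can substantially degrade RNA, and neither disruption nor a column will restore it. Concentration won't warn you, because the fragments are still recovered. Bead milling by itself gives roughly the same yield with essentially intact RNA.

Drop the washed worm into 350 µL of RLT with 1% beta-mercaptoethanol and a steel bead, mill immediately (try two 2-minute runs at 20–30 Hz), and then purify. The integrity evidence comes from pools, so check your setup by capillary electrophoresis on batches of about 30 worms first.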